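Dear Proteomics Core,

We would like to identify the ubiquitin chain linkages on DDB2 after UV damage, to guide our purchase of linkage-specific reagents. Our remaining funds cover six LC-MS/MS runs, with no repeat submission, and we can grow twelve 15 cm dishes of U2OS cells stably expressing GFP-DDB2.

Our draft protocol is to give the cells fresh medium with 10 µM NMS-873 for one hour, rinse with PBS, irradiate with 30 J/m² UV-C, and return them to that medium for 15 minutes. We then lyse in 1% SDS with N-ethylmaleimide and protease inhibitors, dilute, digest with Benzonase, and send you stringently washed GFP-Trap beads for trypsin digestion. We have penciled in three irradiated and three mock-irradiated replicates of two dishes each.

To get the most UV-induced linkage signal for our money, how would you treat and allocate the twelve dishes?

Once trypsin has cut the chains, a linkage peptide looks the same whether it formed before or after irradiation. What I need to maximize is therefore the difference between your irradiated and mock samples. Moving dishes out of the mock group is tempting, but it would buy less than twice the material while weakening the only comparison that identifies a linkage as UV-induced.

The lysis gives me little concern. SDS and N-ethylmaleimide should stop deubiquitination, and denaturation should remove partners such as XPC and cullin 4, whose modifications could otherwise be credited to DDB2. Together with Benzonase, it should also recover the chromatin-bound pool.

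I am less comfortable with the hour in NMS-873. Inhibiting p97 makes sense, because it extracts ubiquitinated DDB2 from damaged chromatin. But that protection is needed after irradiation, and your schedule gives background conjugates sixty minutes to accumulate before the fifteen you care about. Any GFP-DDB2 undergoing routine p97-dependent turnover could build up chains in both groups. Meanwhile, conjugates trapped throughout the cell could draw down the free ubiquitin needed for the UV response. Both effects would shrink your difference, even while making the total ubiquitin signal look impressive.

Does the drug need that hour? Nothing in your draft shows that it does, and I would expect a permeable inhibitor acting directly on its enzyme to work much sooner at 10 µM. But nothing shows that you need the drug at all. A shorter lead would still be a guess about whether trapping chains outweighs starving their synthesis, and a smear from treated cells alone could not tell you whether untreated cells would have done better. Harvesting at fifteen minutes already limits the time for extraction and degradation. Reports on p97 inhibition are mixed, so suppression is a risk to check in your cells, but I would not stake your only submission on the drug helping.

I would omit NMS-873 and keep three irradiated and three mock replicates of two dishes each, prepared as pairs on separate days, with 30 J/m² and lysis at fifteen minutes. MG132 is no substitute, since it can drain the same ubiquitin pool.

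Before treating the large dishes, use a few small wells to compare vehicle with the hour of inhibitor, each with and without UV. Blot the pulldowns for ubiquitin relative to recovered DDB2, and restore the drug only if it clearly enlarges the UV-induced increase.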